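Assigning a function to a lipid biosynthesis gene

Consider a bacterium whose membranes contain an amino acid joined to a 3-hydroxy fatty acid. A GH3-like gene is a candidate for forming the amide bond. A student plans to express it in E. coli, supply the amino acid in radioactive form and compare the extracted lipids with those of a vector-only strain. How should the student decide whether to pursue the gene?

A labelled lipid appears when an enzyme meets its substrates and the product survives to be extracted and detected. An empty lane therefore has several possible meanings. OlsH of Singulisphaera acidiphila illustrates the difficulty: it acylates ornithine readily in supplemented lysate but can produce nothing detectable in intact E. coli. The latter finding rests on little documentation, and insufficient free fatty acid remains a conjecture.

Substrate choice matters as well. OlsH gives far stronger signals with myristate, palmitate or stearate than with the hydroxy acid suggested by its mature lipid. Other family members need not match it, so both kinds of acid are tested by default.

Expression and vector-only extracts each receive palmitate or the expected hydroxy acid, dispersed in detergent, together with 35 µM labelled amino acid, 4 mM ATP and 2 mM MgCl₂. After 30 minutes at 30 °C, the lipids are extracted and separated by thin-layer chromatography.

When intact cells already yield an identified, gene-dependent product, screening can remain in cells. Otherwise, the student should run both lysate assays before considering rejection.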